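Cell biologists naturally assume that if a calcium chelator leaves cells alive but stops them destroying damaged mitochondria, that task has its own calcium requirement. At the standard dose, however, BAPTA-AM also arrests general autophagy, so mitochondria linger partly because degradation as a whole has stopped.

A generous dose of TGFβ receptor inhibitor misleads in the other direction. It silences the intended pathway but itself provokes fibroblasts to remodel collagen, probably off target, so the receptor seems unnecessary. Both experiments pass their routine checks, because those checks are blind to the second action.

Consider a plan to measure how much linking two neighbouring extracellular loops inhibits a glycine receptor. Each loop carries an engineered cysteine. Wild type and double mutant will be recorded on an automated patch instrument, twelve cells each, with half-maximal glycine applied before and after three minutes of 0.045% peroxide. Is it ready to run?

This control also has a blind spot. Like the survival check, wild type reveals general harm, but it cannot report reactions at residues that it lacks. In the sodium channel ENaC from mouse, peroxide can produce a large, DTT-resistant loss through just one introduced cysteine. If the glycine receptor behaves similarly, that loss will be booked as crosslinking, and loop movement will seem more important than it is.

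Lowering the dose helps with the two drugs, but here the approach is to add controls and compare reagents. Include both single mutants, and look for excess loss that persists after two minutes of 10 mM DTT. On separate cells, test all four constructs with 1 µM copper sulfate for about 40 seconds. If copper spares the controls and gives a wash-resistant, DTT-reversible change in the double mutant, use that figure.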